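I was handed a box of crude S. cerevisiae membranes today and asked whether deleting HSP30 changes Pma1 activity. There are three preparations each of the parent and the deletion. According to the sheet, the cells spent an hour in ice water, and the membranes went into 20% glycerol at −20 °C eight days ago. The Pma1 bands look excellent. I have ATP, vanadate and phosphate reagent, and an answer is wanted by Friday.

That handling worries me more than the bands reassure me. An hour without glucose should leave about a fifth of the activity, and the freezer takes roughly half even from glycerol stocks. I may have no measurable pump. With vanadate alone, I could compare two backgrounds and conclude that the gene does nothing.

So I will start cultures tonight, skip the water incubation, and assay the membranes the day I isolate them, saving portions for protein and gels.

I also need oligomycin. Each sample gets uninhibited wells, wells with 400 µM vanadate and wells with 40 µM oligomycin. My Pma1 value is the drop caused by vanadate minus the drop caused by oligomycin, provided neither strain carries an oligomycin-resistant transporter. I will use 10 µg for 60 minutes at 30 °C, with 0–100 nmol standards and extra points below 10.

The box gets one pilot beside fresh membranes, and anything within replicate scatter goes down as undetectable. My loss estimates may not transfer to our strains, so I will also freeze some new material and retest it.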